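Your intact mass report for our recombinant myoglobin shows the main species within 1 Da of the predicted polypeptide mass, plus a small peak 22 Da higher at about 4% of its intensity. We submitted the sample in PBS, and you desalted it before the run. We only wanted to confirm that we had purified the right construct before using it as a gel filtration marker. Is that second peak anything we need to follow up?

No, it needs no follow-up. A peak 22 Da above the main species is the familiar sodium adduct, in which a sodium ion replaces a proton during ionization. Traces of sodium routinely survive desalting from PBS, and 4% is unremarkable. It is the same protein and will not produce an extra peak on your column.

The main mass, within 1 Da of prediction, is the confirmation you wanted. Seeing the polypeptide without heme is also normal, because myoglobin releases it under denaturing analysis conditions.

You can go ahead and use it as a marker of about 17 kDa, plus any tag. If your sample is red-brown, monitoring near 409 nm as well as 280 nm makes it easy to pick out in a mixture of standards.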